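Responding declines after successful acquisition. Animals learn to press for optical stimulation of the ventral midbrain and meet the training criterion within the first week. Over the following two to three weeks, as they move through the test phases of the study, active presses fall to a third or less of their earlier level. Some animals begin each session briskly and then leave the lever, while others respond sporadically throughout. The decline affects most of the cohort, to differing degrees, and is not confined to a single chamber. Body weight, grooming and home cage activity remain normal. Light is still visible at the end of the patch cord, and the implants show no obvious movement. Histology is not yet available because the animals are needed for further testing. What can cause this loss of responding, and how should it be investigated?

The leading suspects are reduced light delivery and the test conditions themselves. Visible light says little about power, and patch cords degrade with daily twisting. Measure output at each cord tip while flexing the cord and turning the rotary joint, and compare it with the starting value. Clean or replace weak components, and check any shared light source.

If power is unchanged, return the animals to the exact acquisition program for two or three sessions. Recovery implicates the testing, since higher ratios, weaker trains or unrewarded blocks can extinguish pressing. Timeouts of just a few seconds can also suppress it, apparently because each train invigorates pressing only briefly. This varies between setups, so compare any added wait with 0 and 1 second. A brisk start followed by quitting fits an inadequate reward. Interleave baseline sessions, soften the schedule, and require recovery before each test.

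If responding remains low, consider reduced efficacy from repeated stimulation. Rest the animals for three to five days and retest. Improvement argues for shorter, less frequent sessions.

Persistent loss points to the implant or tissue, including dirty ferrules, gliosis, heat damage or opsin overexpression toxicity. Clean the ferrules and run a brief power series. Rescue at modestly higher power suggests poorer light access or fewer responsive cells, but avoid continued escalation, which adds heating.

Meanwhile, plot each animal's responding against test phase and date. Drops at phase changes suggest the protocol, whereas a shared date suggests equipment. If nothing restores responding, sparing one badly affected animal for histology is worthwhile before collecting more data.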